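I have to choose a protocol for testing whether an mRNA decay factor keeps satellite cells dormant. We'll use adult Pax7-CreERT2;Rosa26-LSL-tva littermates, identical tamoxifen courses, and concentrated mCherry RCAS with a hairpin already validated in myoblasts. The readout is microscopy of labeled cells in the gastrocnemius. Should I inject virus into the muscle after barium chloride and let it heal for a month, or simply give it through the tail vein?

A weak hairpin would be most people's first worry, but ours is validated. The real trade is that one option buys efficiency by changing the history of the thing I'm measuring. That bargain looks compulsory whenever "works better" has been remembered as "works only", even though a modest yield from an undisturbed system may be all that's required.

Barium chloride would give RCAS the dividing cells it prefers. But those cells would lose the factor while activated, and repair would fill the muscle with red fibers. Extra MyoD a month later might mean that they never settled down, and I'd misreport it as resting cells waking up.

So I favor the vein. With repeated doses, RCAS can label enough satellite cells in unharmed muscle to score, possibly because avian retroviruses aren't strictly tied to mitosis. It hasn't worked equally well for everyone, so a pilot comes first: the red fraction of Pax7+ cells, no-TVA mice for background, and EdU during dosing to expose any bias toward dividers.

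I'll inject on three days running, starting three days after tamoxifen, and harvest three weeks after the last dose. Red single cells in scrambled mice should be over 95% Pax7+ and under 5% MyoD+; high MyoD would send me looking for accidental damage. If controls pass, I'll read increased MyoD and more red fibers per red single cell as loss of quiescence in the labeled population.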